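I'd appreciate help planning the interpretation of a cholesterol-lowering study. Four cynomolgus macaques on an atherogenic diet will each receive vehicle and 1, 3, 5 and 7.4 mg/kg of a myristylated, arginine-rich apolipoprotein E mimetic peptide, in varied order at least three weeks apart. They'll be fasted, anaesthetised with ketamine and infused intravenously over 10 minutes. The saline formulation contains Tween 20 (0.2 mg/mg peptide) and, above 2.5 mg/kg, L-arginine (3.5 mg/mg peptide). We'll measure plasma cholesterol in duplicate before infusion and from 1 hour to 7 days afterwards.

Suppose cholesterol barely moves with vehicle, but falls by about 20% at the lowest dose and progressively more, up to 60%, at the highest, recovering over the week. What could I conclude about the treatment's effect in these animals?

I'd start with what enters the animal besides peptide. Free arginine could conceivably compete with an arginine-rich peptide for binding to lipoproteins or hepatic heparan sulfate, and it appears only at the upper three doses. The largest load is about 26 mg/kg, or 0.15 mmol/kg, which I estimate would add roughly 0.7 mM once spread through extracellular fluid, and only briefly. That is weak competition for a multivalent, lipid-anchored peptide in physiological salt. Competition would also tend to shrink the response, and the 20% fall at 1 mg/kg occurs without any arginine.

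Next I'd consider Tween 20, since surfactants can disturb lipoproteins or cause haemolysis. The maximum is about 1.5 mg/kg, giving roughly 0.003 to 0.004% in plasma before clearance. That is small beside the circulating lipid and albumin in these animals, and I can't see it removing 60% of the cholesterol or suppressing an enzymatic assay that normally contains detergent itself. A vehicle matched to the top dose would cover both excipients directly.

Finally, fasting, ketamine, saline and repeated bleeding could shift cholesterol through reduced food intake or dilution. They would have to do so substantially and in step with dose, yet the vehicle sessions share this handling and barely move. Recovery within a week, three-week gaps and varied order also make carryover or dietary drift unlikely explanations.

I would conclude that the formulated peptide causes a substantial, dose-dependent, reversible fall in total plasma cholesterol in these four macaques, from about 20% at 1 mg/kg to 60% at 7.4 mg/kg. I'd express each response against that session's baseline and the same animal's vehicle time course. Enhanced hepatic lipoprotein clearance is a plausible explanation, although these measurements alone don't establish the mechanism, which lipoproteins fell, or any benefit to atherosclerosis.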